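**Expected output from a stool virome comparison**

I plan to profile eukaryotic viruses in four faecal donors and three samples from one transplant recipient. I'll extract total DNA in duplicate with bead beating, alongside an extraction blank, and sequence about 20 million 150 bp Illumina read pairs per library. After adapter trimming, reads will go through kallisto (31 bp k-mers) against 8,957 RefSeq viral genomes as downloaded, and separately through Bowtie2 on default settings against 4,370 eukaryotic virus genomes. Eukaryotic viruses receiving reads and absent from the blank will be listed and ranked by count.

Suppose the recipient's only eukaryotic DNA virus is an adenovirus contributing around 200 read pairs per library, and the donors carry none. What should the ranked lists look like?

Suppose the finished lists are wrong even though the blank is clean and the duplicates and both programs agree. The error would have to come from something present in stool, absent from the blank and accepted by both programs. The sample's own bacterial, human and dietary DNA fits that description, because it is being compared with viral references alone and has nowhere better to map.

Unmasked viral genomes contain simple repeats and sequences resembling cellular DNA. Some herpesviruses carry human-type telomeric repeats, large DNA viruses contain low-complexity tracts and host-derived genes, and some records include ribosomal or vector contamination. Kallisto can assign a pair on one shared 31-mer. Default Bowtie2 is stricter because it aligns end to end, but it still accepts reads that lie within such regions. These matches will recur in duplicates, while the blank contains too little of the responsible DNA to reveal them.

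The adenovirus supplies 200 of 20 million pairs, so a false reference needs to attract only one pair in 100,000 to equal it, and a single read puts it on the list. With thousands of references and no host removal, masking or coverage requirement, false entries are close to certain, and some will probably exceed that level.

The lists should therefore show many apparent viruses in both donors and recipient, probably dozens or more with kallisto and fewer with Bowtie2, including herpesviruses, poxviruses and insect or algal viruses. The adenovirus should appear only in the recipient, but probably below several artefacts, and shared artefacts could be mistaken for transmission. Human and bacterial reads should be removed or given decoy references, repeats masked, and hits checked for coverage and against a general nucleotide database. The true 200 pairs should scatter over roughly 70 to 80% of a closely matching 35 kb genome, whereas false hits will pile up in a few short stretches.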